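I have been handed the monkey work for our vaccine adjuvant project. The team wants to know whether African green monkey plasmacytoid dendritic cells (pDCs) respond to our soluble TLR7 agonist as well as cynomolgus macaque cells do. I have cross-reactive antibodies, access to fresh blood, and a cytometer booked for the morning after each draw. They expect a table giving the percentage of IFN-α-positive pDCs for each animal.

I will only see IFN-α that is still inside the cells, so my biggest decision is when to stop secretion. With inactivated SIV, induction is already strong at 2 hours and fades sooner in sooty mangabeys than in rhesus macaques. If one of my species is similarly brief, adding brefeldin A at the end of the day could make it look unresponsive. I will start from 2 hours, but that evidence is limited and comes from other species, so I need a pilot.

1. I will process blood immediately and match handling times. A few hours' delay may blunt mangabey pDCs, though this is poorly documented. Holding back part of one draw will show whether it matters here.
2. I will give the mononuclear cells, at 4 million/mL, 30 minutes in 1 ng/mL IL-3.
3. I will stimulate with our agonist, alongside unstimulated, vehicle and 10 µM CL097 wells.
4. From wells without brefeldin A, I will collect RNA at 2, 4, 8 and 18 hours. Fold induction is reference-normalized IFN-α expression in stimulated cells divided by that in unstimulated cells.
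5. Other wells from the same draw will receive 10 µg/mL brefeldin A at 2, 4 or 8 hours.
6. At 18 hours I will stain and score IFN-α among live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells, looking for background below 2%.
7. I will choose the block that catches the briefer response and use it for both species.

If our compound acts slowly, a later block may prove better. I have no support for going earlier than 2 hours. If I see strong early mRNA with weak staining, I will revisit the block before suggesting a signaling defect. My report will list response size and duration separately, because the team could otherwise mistake a short response for a weak one.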